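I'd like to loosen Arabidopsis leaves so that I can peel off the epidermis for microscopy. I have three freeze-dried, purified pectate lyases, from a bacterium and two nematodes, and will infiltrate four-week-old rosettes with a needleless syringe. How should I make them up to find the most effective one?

Your candidates come from different sources, so they may not share a working range. Give them one condition and a poorly matched one will seem weaker than it could be. Microbiologists see this when a mutant appears unprotected by indole at the standard dose, yet withstands the antibiotic at another.

For you, a single buffer could hide the best peeling enzyme, since infiltration pH can switch maceration from rapid to negligible.

Start by assaying each on polygalacturonate at 235 nm, from pH 3.8 to 10. Dialyze each into a phosphate-free buffer at its own optimum, then use 0.3 mg/mL with equal calcium. Infiltrate half a leaf with enzyme and the other half with its final dialysate, so that buffer injury isn't mistaken for digestion. Try peeling both halves at about five hours.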